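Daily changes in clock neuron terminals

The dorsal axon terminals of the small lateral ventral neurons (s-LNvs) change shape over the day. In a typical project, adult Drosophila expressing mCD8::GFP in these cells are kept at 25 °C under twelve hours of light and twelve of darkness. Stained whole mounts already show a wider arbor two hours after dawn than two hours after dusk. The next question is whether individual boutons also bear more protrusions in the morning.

Leave the brains unfixed, and image their own GFP fluorescence straight after dissection. Fixation preserves the spread of the arbor, but the numerous fine filopodia on its boutons disappear. Whole mounts can thus reveal a rhythm in spread while concealing any rhythm in protrusions.

Offset two incubators by twelve hours so that morning and evening flies can be alternated at the bench. Verify that their temperatures agree, and use a single reporter stock, since temperature and membrane-targeted GFP may each influence remodelling.

Remove one brain in physiological saline, avoiding traction on the dorsal region. Place it in saline on poly-lysine-coated glass, posterior face towards a water-immersion lens, and raise any coverslip on spacers. Collect rapid, low-power stacks and log the elapsed time. A quarter of an hour is a reasonable initial limit, to be adjusted by watching pilot preparations for swelling, beading or changing counts.

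Using coded files, tally branches, boutons and filopodia separately. Compare filopodia per bouton and per terminal, taking the brain as the unit, and confirm that neither elapsed time nor brightness predicts the counts.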